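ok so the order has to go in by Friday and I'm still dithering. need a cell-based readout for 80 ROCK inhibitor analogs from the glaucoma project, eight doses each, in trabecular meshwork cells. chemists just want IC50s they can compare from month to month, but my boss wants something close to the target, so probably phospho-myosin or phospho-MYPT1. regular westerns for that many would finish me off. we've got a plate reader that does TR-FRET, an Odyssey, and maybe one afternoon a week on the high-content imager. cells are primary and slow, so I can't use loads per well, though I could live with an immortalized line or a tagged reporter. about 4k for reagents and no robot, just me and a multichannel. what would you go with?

I'd go with an In-Cell Western on the Odyssey for diphospho-myosin light chain (Thr18/Ser19). It responds strongly to ROCK inhibition, needs few cells and should fit your budget. Use an immortalized trabecular meshwork line, banked at one passage for consistency, and confirm your best ten compounds in primaries.

Eight doses in duplicate is 1,280 wells, or 16 96-well plates with five compounds and 16 control wells each. Four plates per batch is comfortable by hand.

By Friday, order an immunofluorescence-validated primary, an 800 nm secondary, CellTag 700, blocker, Y-27632 and about 40 black, clear-bottom plates. Two independent runs at 1:200 and 35 µl per well take about 450 µl of primary, so get 600 µl from one lot.

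I'd start with these conditions:

- Seed 8,000 to 10,000 cells per well, grow to near confluence and serum-starve overnight.
- Dose for an hour, using fourfold dilutions from 10 µM at constant DMSO. Add 10 µM LPA for the last ten minutes if basal signal is low.
- Add concentrated formaldehyde straight into the medium to 4% for 20 minutes, since washing live cells can shift phosphorylation.
- Permeabilize in 0.1% Triton, block and incubate with primary overnight at 4 °C. Follow with secondary at 1:800 plus CellTag for normalization.
- Include vehicle, 50 µM Y-27632 and no-primary wells on every plate, plus a reference curve in each batch.

Run one pilot plate of vehicle versus full inhibition first, aiming for a Z′ around 0.5 or better and checking for edge effects. Give the chemists each IC50 alongside its ratio to the reference, which helps correct monthly drift.

If the window is poor, try phospho-MYPT1 Thr853, which is more ROCK-dependent than Thr696. TR-FRET is better if hands-on time matters most, as it skips the washes, but kits for two runs could swallow your 4k. Save the imager afternoon for checking stress fibers and toxicity with the winners.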